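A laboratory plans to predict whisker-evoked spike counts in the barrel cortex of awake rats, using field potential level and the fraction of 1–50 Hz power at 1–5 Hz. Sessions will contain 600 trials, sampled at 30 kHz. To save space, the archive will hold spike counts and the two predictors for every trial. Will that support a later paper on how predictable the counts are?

This archive makes permanent a simplification that was developed for different conditions. If the simplification omits something relevant, all later analyses inherit the omission, and none can reveal it.

The band in question originated under anesthesia. For field responses in awake mouse barrel cortex it gives scores that are too low, probably because waking states differ beyond 5 Hz. Rat spike counts may or may not follow suit, but the paper could understate their predictability with no means of checking.

The laboratory should therefore also keep the two seconds of field potential before every stimulus, downsampled to 1 kHz, and fit the numerator for each recording. Candidate bands should start at 1 Hz or somewhat above, and end anywhere from 5 to at least 40 Hz. Five-fold cross-validation on 420 trials selects one, and the other 180 test whether it outperforms 1–5 Hz. Each published score should name its band.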